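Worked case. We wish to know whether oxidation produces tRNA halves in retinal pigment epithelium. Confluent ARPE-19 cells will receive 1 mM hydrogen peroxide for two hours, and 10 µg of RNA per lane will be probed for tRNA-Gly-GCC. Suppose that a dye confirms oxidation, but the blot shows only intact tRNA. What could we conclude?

One treatment is standing in for a whole class of stress. When a product depends on more than one event, a treatment can miss the initiating event and leave nothing to see, although another of its class would work well.

In U2OS cells, cleavage begins when RNases leave their inhibitor, RNH1. Halves accumulate further when oxidation inhibits RTCB, a ligase that probably reseals nicked tRNA. Peroxide supplies only ligase inhibition, and arsenite only RNase release. If retinal cells are similar, we could wrongly dismiss oxidation because cutting never started. We could conclude only that this exposure yields no detectable halves.

Menadione supplies both events in U2OS cells, and the antioxidant N-acetylcysteine (NAC) abolishes its halves while sparing those from arsenite. Laboratories report mixed results, so test this in the retinal line. Start at 100 µM menadione for two hours, alongside vehicle, 5 mM NAC, and menadione plus NAC. Titrate dose and time, probing also for precursor tRNA-Tyr fragments, which mark RTCB inhibition. Reprobe the peroxide lane too, where these fragments without halves would suggest that the RNases remain restrained.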